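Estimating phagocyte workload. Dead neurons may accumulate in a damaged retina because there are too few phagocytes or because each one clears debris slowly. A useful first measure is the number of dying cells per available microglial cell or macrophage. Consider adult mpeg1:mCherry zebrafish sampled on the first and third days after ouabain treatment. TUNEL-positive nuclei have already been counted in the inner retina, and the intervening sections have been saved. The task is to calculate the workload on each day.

Build the denominator from all L-plastin-positive cells, including those without mCherry. The transgene accounts for nearly the whole leukocyte population of an intact retina, but during acute degeneration many cells that resemble macrophages are unlabelled. Omitting them inflates the workload and can suggest a phagocyte shortage that does not exist.

Immunostain three or four of the saved sections per animal, spaced apart, and counterstain with DAPI. Within the layers used for TUNEL, count intact nuclei encircled by L-plastin. A macrophage holding several pyknotic nuclei is still one cell. Convert both measurements to cells per 100 µm along the outer nuclear layer's base, then divide the TUNEL value by the L-plastin value for each fish.

As L-plastin is a general leukocyte marker, verify the denominator on both days. Mpx should reveal very few neutrophils, and H&E should show mainly irregular cells with vacuoles and ingested material. When neutrophils are numerous, take away their density before dividing.

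The undercount is documented only from limited material. To gauge its effect, repeat the calculation with double-positive cells and compare the two ratios.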